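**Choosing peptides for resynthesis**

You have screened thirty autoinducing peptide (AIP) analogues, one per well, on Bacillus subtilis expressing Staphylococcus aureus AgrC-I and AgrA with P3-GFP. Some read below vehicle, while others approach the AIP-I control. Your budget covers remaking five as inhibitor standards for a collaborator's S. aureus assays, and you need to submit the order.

Hold the order, because choosing the five dimmest wells could discard good inhibitors. In Bacillus, some native inhibitors activate when given alone, with AIP-III reaching around 70% of the cognate response. Basal AgrA activity may also leave just a twofold range, making brightness a poor guide to native strength.

Retest all thirty in the presence of AIP-I. Keep those that lower its signal, even if they were bright alone, and rank them by dose–response curves. Use leftover material to confirm inhibition in an S. aureus reporter, then order the best five.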